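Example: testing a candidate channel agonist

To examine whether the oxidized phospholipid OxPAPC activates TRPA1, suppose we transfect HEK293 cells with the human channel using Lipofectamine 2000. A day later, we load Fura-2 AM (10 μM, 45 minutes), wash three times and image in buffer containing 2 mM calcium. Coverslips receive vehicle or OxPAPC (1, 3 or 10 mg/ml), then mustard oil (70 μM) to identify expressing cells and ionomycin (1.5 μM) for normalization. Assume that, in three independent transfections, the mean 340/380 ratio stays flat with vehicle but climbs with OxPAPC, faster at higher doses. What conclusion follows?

Fura-2 reports calcium wherever it comes from, so I need to ask what these cells would do if TRPA1 ignored the lipid entirely.

The concentrations worry me first. With a molecular mass around 800, 1–10 mg/ml OxPAPC is roughly 1–12 mM, whereas its signalling effects are usually examined at tens of micromolar. Oxidized phospholipids, especially the chain-shortened species, behave like detergents. At millimolar levels in imaging buffer, membrane damage is likely, and even a slight leak against 2 mM external calcium would raise the ratio, faster at higher doses. That is exactly the pattern described.

Would the controls expose this? Vehicle contains no lipid, so it stays flat either way. Ionomycin scales the signal without identifying its source. Mustard oil marks expressing cells, but that helps only if I compare them with non-expressing neighbours, and after a damaging exposure its response may be unreliable. No empty-vector or antagonist comparison is described, so endogenous calcium signalling also remains possible.

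I can conclude only that OxPAPC raises the calcium signal at these doses. Nonspecific permeabilization is the likeliest explanation, and I would expect untransfected cells to respond too, so TRPA1 activation has not been shown. I would first check whether mg/ml was meant to be μg/ml, then test about 1–30 μg/ml in TRPA1 and empty-vector cells, with and without HC-030031, watching for Fura-2 loss or propidium iodide entry. A blockable rise confined to intact, expressing cells would support agonism.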